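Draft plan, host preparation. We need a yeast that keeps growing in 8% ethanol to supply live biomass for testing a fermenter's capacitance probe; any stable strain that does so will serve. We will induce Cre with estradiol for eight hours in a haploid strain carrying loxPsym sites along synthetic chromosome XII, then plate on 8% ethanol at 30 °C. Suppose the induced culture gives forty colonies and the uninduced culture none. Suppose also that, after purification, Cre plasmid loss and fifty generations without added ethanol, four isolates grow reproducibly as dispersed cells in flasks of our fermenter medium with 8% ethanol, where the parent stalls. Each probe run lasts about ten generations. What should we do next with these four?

These four isolates have been purified, have lost the Cre plasmid, and still grow in the fermenter medium with 8% ethanol after fifty generations without selection. The job is simply to supply live cells for runs of about ten generations. That points towards freezing them and putting one to work.

If a well-run probe test nevertheless failed because of the strain, what would I blame? My first thought is loss of tolerance, since Cre can generate duplications that later collapse. But the trait has already survived five times the length of a run without added ethanol, and during a run the ethanol will favour cells that keep it. Temporary adaptation should have been diluted away long ago, and the remaining loxPsym sites should be quiet without Cre.

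The other route to failure is biomass that the probe reads badly. Capacitance depends on the volume enclosed by intact membranes and on cell size, so clumping or extensive death could confuse the comparison. These isolates grow reproducibly as dispersed cells, however, which argues against both. A different cell size would mainly change the calibration slope, which has to be established for any strain. The fermenter will differ from a flask in aeration and mixing, but nothing here suggests unusual sensitivity to either.

I don't know which rearrangements are responsible, and forty colonies against none suggests a role for Cre without identifying a mechanism. Still, sequencing, backcrossing or reconstructing the changes would not alter which cells are fit for this purpose, because the required behaviour has been observed directly.

I would make glycerol stocks of all four now, choose the one that grew most consistently in the existing flask data, and take it straight into the probe runs. My one precaution would be to start each run from a fresh culture of the frozen stock, so that generations do not accumulate between tests. I am confident that this strain will serve, and I see no reason to delay for further characterisation.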